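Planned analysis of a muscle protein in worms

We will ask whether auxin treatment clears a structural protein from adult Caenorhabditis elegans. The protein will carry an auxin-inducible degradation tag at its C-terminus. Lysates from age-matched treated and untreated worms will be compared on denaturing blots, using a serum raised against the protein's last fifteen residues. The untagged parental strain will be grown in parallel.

We will first confirm that the serum recognises the fusion. On Plasmodium falciparum blots, serum against the protein MTRAP's tail misses MTRAP bearing the degradation tag DDtm there. Should our serum share that failing, surviving protein would appear cleared.

Parental and untreated tagged lysates will therefore be probed with both the serum and an antibody against a distant region. We will look for native protein in the parent and a suitably heavier band only in tagged worms. Using an antibody that detects this heavier band, we will report 1 − (treated / untreated) from linear, loading-normalised signals.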